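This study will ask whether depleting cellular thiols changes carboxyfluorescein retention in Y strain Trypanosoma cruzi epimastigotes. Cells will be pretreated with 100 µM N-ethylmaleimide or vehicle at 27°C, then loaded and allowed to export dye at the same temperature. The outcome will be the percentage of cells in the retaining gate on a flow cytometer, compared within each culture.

An assay at 37°C is called for when these cells are treated with probenecid, indomethacin or azide, whose effects on carboxyfluorescein retention are easily missed at 27°C. Our treatment is N-ethylmaleimide given at 27°C, after which the shift is larger if the assay stays at that temperature. We will therefore load with 5 µM carboxyfluorescein diacetate for 30 minutes and allow 30 minutes of dye-free efflux, both at 27°C. The vehicle sample will define the gate, and we will report the treated percentage minus the vehicle percentage for each culture.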